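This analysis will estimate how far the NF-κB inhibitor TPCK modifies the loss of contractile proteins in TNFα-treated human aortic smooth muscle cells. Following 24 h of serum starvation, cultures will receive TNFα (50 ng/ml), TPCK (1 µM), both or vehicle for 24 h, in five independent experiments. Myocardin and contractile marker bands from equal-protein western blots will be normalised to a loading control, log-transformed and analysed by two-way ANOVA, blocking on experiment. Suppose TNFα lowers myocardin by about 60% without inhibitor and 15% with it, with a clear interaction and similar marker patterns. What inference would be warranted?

Your cells would retain 40% of their myocardin with TNFα alone and 85% with TPCK present, each relative to its own control. That is about a 2.1-fold interaction, or three-quarters of the loss prevented.

I would first compare dose and timing. TNFα at 50 ng/ml is roughly 1 nM trimer, a near-saturating stimulus, whereas 1 µM TPCK is below the tens of micromolar often used for acute NF-κB blockade. It supplies 1 nmol per millilitre, roughly comparable to the glutathione in a hundred thousand cells, and probably won't stay intact for 24 h. However, covalent inhibition accumulates and outlasts free drug, and starvation medium offers little albumin to consume it. Underdosing could explain a negative result, but would not create this rescue.

TPCK also inhibits chymotrypsin, but that is a pancreatic digestive enzyme, with no meaningful presence expected in these cultures. A related protease would have to be substantially inhibited at 1 µM and carry most of the TNFα response independently of NF-κB, and nothing here points to one. TPCK's reactivity with cellular thiols is a more relevant limit on specificity, although that is also how it inhibits IKKβ and p65. Your TPCK-only arm accounts for baseline shifts and would reveal an apparent rescue caused by myocardin already being near its floor.

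You could conclude that TPCK substantially attenuates the TNFα-induced loss of myocardin, from about 60% to 15%, with parallel protection of contractile markers. Report the interaction ratio and its confidence interval. The result supports NF-κB involvement, with the usual limits of a single inhibitor. The stronger claim that NF-κB is required would need evidence of pathway inhibition at this dose and an independent intervention such as p65 knockdown.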